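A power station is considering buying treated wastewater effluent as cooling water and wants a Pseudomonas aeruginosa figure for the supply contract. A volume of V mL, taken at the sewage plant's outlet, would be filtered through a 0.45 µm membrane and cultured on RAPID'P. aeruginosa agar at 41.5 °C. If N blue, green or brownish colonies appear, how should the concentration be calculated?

Write N = T + F, for true colonies and other organisms. In effluent cultured this way, F is about N/3, so N overstates T by roughly half.

On restreaking directly onto the same agar, about N/4 fail, almost all from F. The survivors therefore number S ≈ 3N/4, of which N/3 − N/4 = N/12 are false, or roughly a tenth of S. T is nearly untouched.

These fractions are approximate, so measure S. Restreak all N colonies, including the brownish ones, incubate at 41.5 °C for 21 ± 3 hours, and quote 100S/V per 100 mL.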